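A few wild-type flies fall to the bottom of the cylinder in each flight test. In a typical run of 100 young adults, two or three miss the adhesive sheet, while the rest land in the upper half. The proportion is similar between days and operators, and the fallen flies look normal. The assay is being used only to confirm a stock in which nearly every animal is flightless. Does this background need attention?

No, two or three fallers per hundred is ordinary background for a cylinder flight test. Healthy flies occasionally tumble on entry or fail to stick, and your rate is stable across days and operators.

It cannot obscure a stock in which nearly every animal is flightless. Carry on, running age-matched wild types alongside and reporting the fraction that falls in each group. I'd only revisit it if the control rate climbed well above its usual level.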